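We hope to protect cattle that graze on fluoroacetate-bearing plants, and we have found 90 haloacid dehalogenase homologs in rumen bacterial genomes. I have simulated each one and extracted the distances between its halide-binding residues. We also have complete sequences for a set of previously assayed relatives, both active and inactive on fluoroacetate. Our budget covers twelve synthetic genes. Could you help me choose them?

Choose from the complete sequences, and keep all 90 in contention. Simulated pocket distances do not reliably distinguish defluorinators, and neither does clade membership. Specificity depends partly on residues elsewhere, especially the C-terminal tail.

1. Make a structure-aware alignment of the rumen proteins and assayed relatives. Retain both termini, remove invariant columns, and one-hot encode the remainder.
2. Fit a 1,000-tree random forest to the assay labels. Cross-validate features per split, node size, and splitting rule, and evaluate over repeated stratified 80/20 splits.
3. Hold out entire sequence clusters too, since near-duplicates flatter accuracy. Compare with copying the nearest assayed homolog's label. If both do poorly, choose for diversity.
4. Otherwise, order about nine varied candidates, favoring probabilities above roughly 0.8, and three lower scorers.
5. Test each on fluoroacetate and chloroacetate, which separates inactive protein from enzymes that only dechlorinate. Confirm hits using purified protein and ion chromatography, then retrain.

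This ranking has had little prospective testing, so the lower scorers are a useful check on what it misses.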